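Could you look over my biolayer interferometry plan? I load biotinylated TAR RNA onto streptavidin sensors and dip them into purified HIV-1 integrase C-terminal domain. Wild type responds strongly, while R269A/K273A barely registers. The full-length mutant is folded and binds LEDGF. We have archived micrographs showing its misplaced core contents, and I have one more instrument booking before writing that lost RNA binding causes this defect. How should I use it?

Spend it on the host protein INI1/SMARCB1. Its Rpt1 domain needs the same integrase residues as TAR, and R269A/K273A weakens both interactions about equally. LEDGF binds elsewhere, so that control cannot reveal the second loss.

Prepare His-SUMO-INI1 residues 183–304, since the shorter 183–265 fragment binds poorly. Immobilise it on one set of sensors and TAR on another. Run both in about 100 mM NaCl, because high salt weakens RNA binding while sparing INI1 binding. Titrate wild type to find subsaturating concentrations, then test your mutant in replicate beside W235F, which keeps both partners, and W235E, which loses both.

For each partner, divide the mutant's reference-subtracted response by that of wild type at matched sensor loading. RNA selectivity requires INI1 binding to remain near wild type and W235F, within replicate scatter. Expect your mutant to fail, and confirm by full-length pull-down.

You can then write that the micrographs implicate a surface shared by RNA and INI1. Naming RNA as the cause would take a mutant that separates the two, or independent evidence.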